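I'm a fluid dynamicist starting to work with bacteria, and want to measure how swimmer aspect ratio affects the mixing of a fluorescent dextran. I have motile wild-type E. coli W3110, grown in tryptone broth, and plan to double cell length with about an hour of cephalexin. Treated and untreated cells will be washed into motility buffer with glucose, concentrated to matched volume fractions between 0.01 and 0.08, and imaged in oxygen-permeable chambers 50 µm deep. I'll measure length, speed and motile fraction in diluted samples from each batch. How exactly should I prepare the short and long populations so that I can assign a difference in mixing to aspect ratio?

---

To attribute mixing to aspect ratio, I need the objects swimming in the dense chamber to be the same single rods that were characterized after dilution. Cephalexin blocks division while growth continues, and cells of twice the normal length generally swim well. Any change in speed or motile fraction will be measured. Oxygen depletion should be limited by the thin permeable chamber, and glucose supplies energy. Confinement will shape the flow, but the depth is shared and well above cell length.

Will the cells stay separate, though? W3110 can express antigen 43, a self-binding surface adhesin encoded by flu. Swimming promotes the collisions that make such cells clump, and these volume fractions make collisions very frequent. Longer cells offer more contact area, so the populations could aggregate differently. Expression also switches on and off heritably, adding variation between cultures. Dilution and pipetting could disperse loose clumps, leaving normal speeds and lengths, while the dextran images would simply show altered mixing. I think this is a substantial risk, though I cannot predict its size. Washing will not reliably remove the adhesin.

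I would therefore make both populations from a motile W3110 flu deletion strain. Grow one culture in tryptone broth at about 30°C to early exponential phase, split it, and give half cephalexin and half vehicle for the final hour or so, adjusting the time to double the length. Harvest together, wash gently into the same glucose motility buffer, and image promptly in alternating order. Match volume fractions using cell counts and dimensions, since optical density depends on shape.

The one check I would add is to image the cells themselves at 0.08 throughout a mixing run. If both populations remain dispersed, with comparable speeds and motile fractions, I would be reasonably confident assigning the difference to elongation.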